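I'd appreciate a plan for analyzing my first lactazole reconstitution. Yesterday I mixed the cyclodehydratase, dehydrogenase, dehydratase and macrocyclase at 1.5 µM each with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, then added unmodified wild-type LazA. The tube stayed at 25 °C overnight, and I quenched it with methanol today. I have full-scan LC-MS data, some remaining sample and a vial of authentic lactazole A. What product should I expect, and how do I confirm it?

Expect native lactazole A, with its doubly charged ion near m/z 701.20.

The main product shifts by one water when this pathway is run in stages. Finishing dehydration before the macrocyclase arrives makes it 18 Da light, while supplying those two enzymes together after the azoles makes it 18 Da heavy. Your precursor met all the enzymes at once, so neither case applies and the ordinary identification is appropriate.

1. Calculate the mass from the native modifications. Subtract 20.026 Da per azole from LazA, followed by 72.044 Da for four dehydrations. Then take away the leader amide and another 18.011 Da for ring formation. Halve this neutral mass and add 1.007 to get the 2+ ion.

2. Extract that ion with a window of about 0.1 m/z. Check that the isotope peaks are half a unit apart, as they should be for a double charge.

3. Pull the routine traces one water to either side, at 692.20 and 710.21. These should show little or nothing.

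4. Extract the leader amide, which is released when the ring forms. Look across roughly ±100 m/z around the quadruply charged precursor as well, to see whether any linear peptide remains.

5. Inject your authentic lactazole A using the same column and gradient, and compare retention times. Run a blank before returning to your sample so that carryover cannot supply the match.

6. Fragment the product and the standard at the same collision energy, and compare their MS/MS spectra.

If mass, retention time and fragmentation agree, report the product as lactazole A. You have no need to isolate intermediates or try other orders of addition, and you can use the same recipe for your next batch.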